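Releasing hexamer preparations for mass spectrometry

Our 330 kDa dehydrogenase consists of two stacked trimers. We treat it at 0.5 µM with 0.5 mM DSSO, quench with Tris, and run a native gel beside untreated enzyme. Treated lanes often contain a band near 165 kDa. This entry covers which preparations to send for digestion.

1. Keep the preparation despite the trimer band. Treated complexes can come apart in the gel while staying assembled in solution. How commonly this happens is unknown, so test each batch.
2. Run treated and untreated enzyme at similar concentrations on the same size-exclusion column in physiological buffer. This is the deciding test, so the resin must resolve 165, 330 and 660 kDa. If untreated enzyme dissociates too, use another solution measurement at 0.5 µM.
3. Collect well-resolved fractions matching the untreated peak, since these contain hexamer even if they split on another gel. Discard the batch only if recovery is inadequate.
4. Run reducing and nonreducing SDS gels with untreated controls to separate disulfide effects from cross-linking. Accept a faint hexamer band, because the contact between trimers may be small or lack lysines.
5. Digest reduced monomer and oligomer bands separately. Assign a link between subunits only when extracted ion intensities show it absent from the monomer, because searches miss peptides.
6. Map links onto the structure. Spans beyond about 26 Å between alpha carbons suggest flexibility, model error or other conformations.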